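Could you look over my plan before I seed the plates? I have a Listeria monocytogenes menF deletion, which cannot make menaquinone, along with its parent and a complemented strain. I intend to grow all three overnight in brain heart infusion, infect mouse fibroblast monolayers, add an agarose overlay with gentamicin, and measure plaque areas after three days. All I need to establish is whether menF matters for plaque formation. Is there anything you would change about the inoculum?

Your overnight broth cultures will do. The inoculum becomes a concern when someone follows this mutant for just a few hours in mouse macrophages. There it multiplies normally if it comes from rich broth, but poorly if it comes from minimal medium with little menaquinone. That experiment needs a limited inoculum and an add-back control before normal growth can be interpreted.

You are reading plaques at three days, and asking only whether the gene matters. In multiday fibroblast plaque assays, menF mutants are severely attenuated after ordinary preculture, so limiting the cells beforehand would add work without changing your answer.

Infect replicate wells with matched viable doses of the three strains, and plate each inoculum to confirm the dose. Stain all wells at the same time, and express plaque area relative to the parent in the same experiment. Repeat with independent cultures. Use the complemented strain to tie the defect to menF itself, and go ahead with brain heart infusion as planned.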